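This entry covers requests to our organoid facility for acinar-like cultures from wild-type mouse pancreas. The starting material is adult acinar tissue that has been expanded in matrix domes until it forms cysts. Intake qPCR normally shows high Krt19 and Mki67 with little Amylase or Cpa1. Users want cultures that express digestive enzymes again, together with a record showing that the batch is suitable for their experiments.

The critical operation is removing dexamethasone and picropodophyllin (PPP) on day 4. Book that medium change before starting.

1. Select the earliest passage available, because recovery fades with passaging. Prefer lines started from acinar clusters and expanded with EGF, R-spondin1, CHIR-99021, CP-673451 and A83-01, which recover better than those grown in serum.

2. Make the base without EGF. Supplement Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, N-acetylcysteine (1 mM), nicotinamide (1 mM), CHIR-99021 (4 µM), DAPT (5 µM), CP-673451 (0.25 µM), and JNK-IN-8, IDE1, DMH1 and tofacitinib (2 µM each). Take particular care to include nicotinamide. Maintenance medium will not restore acinar identity.

3. Add dexamethasone (10 µM) and PPP (0.2 µM) when feeding on days 0 and 2. Both act as initiators, so do not save PPP for the end.

4. Remove all medium on day 4, refill with base alone, and repeat on day 6. Enzyme expression climbs strongly once the drugs are gone. Leaving the steroid in reduces Amylase and Cpa1, and lingering PPP reduces at least Amylase.

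5. Carry base-only and continuous-drug controls, with sampling wells for days 0, 4 and 8. Our timing rests on thin evidence, so record the benefit for each mouse.

6. Assay Fkbp5, Tsc22d3 and Sgk1 on day 4 to show that the steroid worked. If IGF1R involvement needs checking, replace PPP with 1 µM linsitinib in spare wells.

7. Harvest on day 8 and approve batches on Amylase and Cpa1. Never approve on reduced Krt19 and Mki67 alone, since overexposed cultures pass that test too. Compact, grape-like clusters and ceruletide-stimulated amylase release provide further support.

8. Tell users that recovery is incomplete, so that they do not treat these cultures as equivalent to fresh acini. Anyone planning to use lines with mutant Kras and Trp53 should expect only transient recovery.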